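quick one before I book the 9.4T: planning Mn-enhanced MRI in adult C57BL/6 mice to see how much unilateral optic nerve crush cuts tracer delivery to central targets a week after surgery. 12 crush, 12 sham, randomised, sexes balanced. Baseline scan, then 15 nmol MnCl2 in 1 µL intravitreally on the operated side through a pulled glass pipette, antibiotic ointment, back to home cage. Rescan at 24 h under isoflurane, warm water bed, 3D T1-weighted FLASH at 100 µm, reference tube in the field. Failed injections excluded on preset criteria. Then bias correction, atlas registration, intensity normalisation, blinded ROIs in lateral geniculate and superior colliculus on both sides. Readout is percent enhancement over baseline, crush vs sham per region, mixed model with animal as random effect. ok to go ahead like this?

Picturing the manganese after it leaves the pipette, I first wonder whether it harms the ganglion cells that must carry it. Your 15 nmol dilutes to a few millimolar in the vitreous, as a rough estimate. Larger or repeated doses can injure the retina, but this is a modest single dose for tract tracing, and shams receive it too. A microlitre is substantial for a mouse eye, though the fine pipette and preset exclusions reasonably cover reflux and injection damage.

The ion then enters cells, partly through calcium channels, and travels along their axons. The mice spend nearly all that interval awake at home, so isoflurane during the rescan has little opportunity to alter what has already accumulated. Transport over roughly a centimetre takes hours and clearance takes days, which makes 24 hours a sensible time to find signal in both targets.

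A week after crush, many ganglion cells will be dead or dying, so reduced enhancement could reflect lost cells, weaker uptake or interrupted transport. That would matter if you were claiming a transport rate, but you are asking about delivery, and all three legitimately contribute. Manganese escaping into the blood should add little at this dose. Most mouse retinal axons cross, so I expect the main effect opposite the operated eye, which your separate regions on both sides will capture.

Finally, I consider whether the measurement could distort the difference. Temperature affects T1, but the warm bed limits drift. Bias correction, the reference tube and individual baselines address coil and session differences, and such small enhancing regions are unlikely to shift the normalisation much. At 100 µm both targets span enough voxels, and atlas registration lets you locate them even when they barely enhance.

None of these risks looks large enough to justify altering the design. I'm fairly confident it will measure the loss of tracer delivery you are after, so book the scanner and go ahead as planned.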